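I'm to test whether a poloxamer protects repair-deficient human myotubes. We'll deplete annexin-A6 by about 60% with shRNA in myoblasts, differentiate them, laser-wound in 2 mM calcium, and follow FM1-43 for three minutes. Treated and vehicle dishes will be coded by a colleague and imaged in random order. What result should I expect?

The usual worry is wishful scoring, but the dishes are coded. What bothers me is claiming protection from a preliminary sign, when cells can meet an easy test and fail a harder one. Long-stored algae can keep a respectable fluorescence ratio with no measurable photosynthetic electron flow.

If the poloxamer turns steep dye rises into gentle ones, I could call doomed cells rescued. I can't predict its real effect, but partial knockdown alone may leave half my traces undecidable, probably from differences in remaining annexin. That isn't consistent between labs, so I'll check it in the vehicle dishes.

I'll transduce eight hours into differentiation, because depleted myoblasts may not fuse. Then I'll map each target on a grid and score its presence an hour after wounding. I'll claim protection only if a smaller fraction goes missing, unwounded neighbours stay attached, and the remaining cells pass a viability stain.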